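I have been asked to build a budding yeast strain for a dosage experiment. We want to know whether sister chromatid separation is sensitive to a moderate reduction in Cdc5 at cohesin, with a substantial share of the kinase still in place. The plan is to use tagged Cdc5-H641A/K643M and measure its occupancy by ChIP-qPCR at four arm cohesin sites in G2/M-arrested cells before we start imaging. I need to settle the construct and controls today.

The main job is to match the allele's strength to the occupancy we want. H641A/K643M changes the two polo-box residues that grip the phosphate, and it keeps roughly 50–70% of the ChIP signal at cohesin sites in G2/M.

That remainder causes trouble when someone uses the allele to stand for a complete loss of docking. They see plenty of kinase left and infer another route to cohesin, although recruitment depends almost entirely on the polo-box binding phosphorylatable residues in Scc1. For that kind of question I would need W517F/V518A/L530A, backed by alanine substitutions in Scc1.

My brief, though, calls for a moderate reduction with much of the kinase still there. A partial allele supplies exactly that, whereas the triple mutant would remove nearly everything and defeat the purpose.

I will run wild-type and untagged controls at all four sites, compare soluble protein levels by Western blot, and describe the strain as having reduced recruitment. I am going ahead with H641A/K643M.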